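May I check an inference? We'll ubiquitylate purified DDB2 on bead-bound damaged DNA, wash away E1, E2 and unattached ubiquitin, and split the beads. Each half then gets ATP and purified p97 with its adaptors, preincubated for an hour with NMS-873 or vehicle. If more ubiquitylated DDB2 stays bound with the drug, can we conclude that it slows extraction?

Blocking removal ahead of time can mislead when removal also supplies material for the reaction being watched. In cells, p97 or proteasome inhibitors given before UV can reduce DDB2 ubiquitylation, probably by tying up free ubiquitin. Results differ among labs, so a cellular version would need that checked.

For this to operate, however, conjugates must still be waiting to form when the drug acts. Yours are made first, and the wash removes the means of making more. Both halves start with the same modified protein, and neither draws on a ubiquitin pool.

So yes, that result would show slower extraction. Keep the preincubation, and compare bound and released DDB2 as fractions of the input.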